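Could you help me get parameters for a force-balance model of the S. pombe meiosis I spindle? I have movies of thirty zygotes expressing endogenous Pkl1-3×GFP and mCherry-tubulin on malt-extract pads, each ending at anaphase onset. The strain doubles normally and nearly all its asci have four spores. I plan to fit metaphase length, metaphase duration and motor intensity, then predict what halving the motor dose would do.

Hold off on fitting, because your baseline probably already behaves like a partial pkl1 mutant. Expect this fusion to shorten the meiotic metaphase spindle and prolong that phase, biasing two of your inputs. It also gives protrusions in virtually every meiosis I, during anaphase B, after your movies stop. Rich-medium mitosis won't reveal them, and spores form anyway.

1. Film your strain alongside one carrying only mCherry-tubulin. Include rich-medium mitoses, zygotes and vegetative cells on the malt pads, which isolate the medium's effect.
2. Collect a stack each minute for three to four hours, through breakdown, aiming for about 20 cells per group.
3. Compare length, duration, velocity and protrusion frequency separately for assembly, plateau and anaphase.
4. Give the model metaphase length and duration from the untagged zygotes. This is the most important change.
5. Read Pkl1 one minute before the plateau, once you have confirmed that assembly matches. On sum projections, divide the integrated GFP line scan by the tubulin one, subtracting background from both.

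Treat that ratio as uncertain in your dose prediction, since native Pkl1 levels may differ.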